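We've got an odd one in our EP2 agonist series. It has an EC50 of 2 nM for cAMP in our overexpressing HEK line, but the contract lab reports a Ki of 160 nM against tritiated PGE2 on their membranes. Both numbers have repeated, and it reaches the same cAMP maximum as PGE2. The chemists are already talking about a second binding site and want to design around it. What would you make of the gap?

The likeliest explanation is receptor reserve. In an overexpressing line, occupying a small fraction of receptors can saturate the cAMP response, so an 80-fold gap needs no second site. Taken at face value, your numbers imply a half-maximal response at about 1% occupancy. Even a partial agonist can match PGE2's maximum in such a system.

The binding conditions may contribute too, since agonist affinity depends on G protein coupling, sodium, magnesium and guanine nucleotides. Ask the contract lab for their buffer, receptor species, radioligand concentration and Kd, and their Ki for unlabeled PGE2. If your compound is lipophilic, loss to membranes or plastic could also inflate its Ki, which a run with less protein in low-binding plates would help reveal. EP2 can also lose affinity when cells are broken, perhaps tenfold, even in matched buffer. That may not hold in every system, so check by comparing binding in intact cells and membranes from the same line.

The quickest check uses data you may already have. Compare the Ki/EC50 ratio for PGE2, and plot pEC50 against pKi across the series. A similar offset throughout points to the assay systems. If this compound stands apart, it may simply have higher efficacy.

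For a direct test, run it alongside PGE2 in cells with much less EP2, using a low-expressing clone or a DNA titration, and keep the samples within the cAMP standard curve. As reserve disappears, the EC50 should move toward the Ki, though it may stop short if affinity is higher in intact cells, and any partial agonism will show as a lower maximum than PGE2's. Then run a Schild analysis with a competitive EP2 antagonist such as PF-04418948. Parallel shifts with the same pA2 against both agonists would support a shared site. Include parental cells to check for endogenous responses.

I'd only pursue a second site if you saw something like incomplete radioligand displacement at soluble concentrations, altered PGE2 dissociation kinetics or clearly different antagonist sensitivity in the same preparation. Meanwhile, I'd ask the chemists to hold off and rank compounds on Ki plus activity in cells with native EP2 levels, where that 2 nM may look considerably weaker.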